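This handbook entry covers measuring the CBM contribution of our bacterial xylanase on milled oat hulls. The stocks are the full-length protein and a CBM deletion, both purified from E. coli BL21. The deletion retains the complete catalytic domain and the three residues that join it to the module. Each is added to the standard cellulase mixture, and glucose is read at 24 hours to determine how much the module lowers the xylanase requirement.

The connector is only three residues long, and this host leaves it unglycosylated. Deletions that retain a long glycosylated linker can underperform on biomass and overstate a CBM's worth. The evidence there is conflicting, so test a linker-free version when working with such enzymes. Our deletion is already effectively the bare domain, and the usual pair is sufficient.

1. Measure both melting temperatures and incubate well under the lower one, so that unfolding is not mistaken for lost binding.

2. Prepare stocks by molar concentration, because equal masses contain different numbers of active sites.

3. Run replicated dilution series covering two orders of magnitude with constant cellulases. Include plenty of low doses, where the response changes fastest.

4. Find the dose of each protein that reaches a common glucose yield. Do this at several yields and estimate the error, since flat regions define doses poorly.

5. Report the deletion dose divided by the full-length dose as the CBM benefit. Record the solids content too, because the benefit can depend on it.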